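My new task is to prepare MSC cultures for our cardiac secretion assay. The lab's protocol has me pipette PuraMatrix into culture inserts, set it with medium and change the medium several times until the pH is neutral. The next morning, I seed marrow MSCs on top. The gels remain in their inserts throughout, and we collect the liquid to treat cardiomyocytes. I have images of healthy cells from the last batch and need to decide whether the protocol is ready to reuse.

Neutralizing first is a problem when this peptide must coat a beating heart. There, NaOH causes clumping and cell death, and sonicated clumps will not stay attached, so the cells go into unneutralized peptide.

My gels, though, assemble undisturbed in the inserts where they will stay. I am neither mixing cells into aggregates nor transferring the material to moving tissue, so ordinary equilibration is right. I will add medium gently, exchange it until the pH is neutral, seed the following morning and run our routine viability stain.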